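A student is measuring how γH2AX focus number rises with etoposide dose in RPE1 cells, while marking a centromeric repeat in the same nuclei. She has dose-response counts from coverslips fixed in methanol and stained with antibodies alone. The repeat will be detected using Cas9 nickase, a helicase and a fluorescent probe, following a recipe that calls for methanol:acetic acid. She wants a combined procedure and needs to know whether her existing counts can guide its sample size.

Let N be the methanol-only count. A visible focus requires antigen to be present during staining and label to persist until imaging. Write the combined count as C = N × a × b, where a and b are the fractions of foci that meet these successive requirements.

With acid first, histones are extracted, so a is roughly a third after heavy damage and near zero after mild damage. No single correction factor can repair that curve.

With staining first, a = 1 by definition. One might expect acid to strip the antibodies, but b stays near 1 without crosslinking. Hence C ≈ N, and her existing counts can guide planning.

She should therefore fix in methanol (5 minutes, −20°C), block, and complete primary and fluorescent secondary staining. She should then refix in 1:1 methanol:acetic acid (20 minutes, −20°C), wash and run FISH at 37°C.

The equality covers counts only. Contrast and measured colocalization can decrease, so thresholds must come from fully processed samples. Findings differ among labs, so she should verify C/N after FISH at each dose.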